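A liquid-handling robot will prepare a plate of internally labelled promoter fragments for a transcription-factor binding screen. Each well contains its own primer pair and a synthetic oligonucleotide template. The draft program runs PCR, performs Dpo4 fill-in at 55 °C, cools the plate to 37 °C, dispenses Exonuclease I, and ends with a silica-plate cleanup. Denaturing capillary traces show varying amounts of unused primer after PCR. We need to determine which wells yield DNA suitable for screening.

We will insert another silica-plate cleanup immediately after fill-in, then restore magnesium-containing buffer before dispensing exonuclease. Otherwise, Dpo4 and dNTPs could convert primers that pair on cooling into duplex dimers before digestion destroys them. Only wells with no detectable primer on a sensitive denaturing gel may skip this cleanup.

Loss of the primer peak will not establish purity, because dimer formation also consumes primers. Since the supporting evidence is only qualitative, we will compare traces before and after digestion, accepting wells with full-length product, no primer, and no new shorter peaks.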